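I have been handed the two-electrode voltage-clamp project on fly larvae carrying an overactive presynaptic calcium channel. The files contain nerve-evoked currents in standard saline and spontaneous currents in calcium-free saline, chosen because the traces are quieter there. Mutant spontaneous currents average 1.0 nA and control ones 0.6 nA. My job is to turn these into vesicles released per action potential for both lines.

Clamping removes nonlinear summation, but it cannot make each mini one vesicle. These may stay inflated even without calcium, probably through multivesicular release, so dividing by them could undercount vesicles. That explanation rests on indirect evidence, so I will measure the unit myself. I will lower calcium separately for each line until about 80% of suprathreshold stimuli fail, collect about 100 successes, and take the first histogram peak above the failures as the single-vesicle current. That peak should hold still at even lower calcium. Then I will divide the standard-saline current by it.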